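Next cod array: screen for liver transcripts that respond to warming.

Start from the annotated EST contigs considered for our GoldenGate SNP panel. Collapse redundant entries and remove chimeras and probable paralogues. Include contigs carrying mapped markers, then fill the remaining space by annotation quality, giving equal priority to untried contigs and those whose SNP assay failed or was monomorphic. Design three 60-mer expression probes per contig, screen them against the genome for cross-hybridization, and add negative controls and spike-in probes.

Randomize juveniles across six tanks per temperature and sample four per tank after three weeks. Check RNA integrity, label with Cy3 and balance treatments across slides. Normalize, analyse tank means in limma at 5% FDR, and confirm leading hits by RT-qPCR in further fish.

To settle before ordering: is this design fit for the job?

Reusing contigs whose SNP assays failed looks questionable until you consider why such assays fail. GoldenGate assays designed from ESTs are run on genomic DNA, where an unseen intron or a neighbouring variant can disrupt the short oligonucleotides. A monomorphic result usually means that the candidate SNP was a sequencing error or was absent from the fish tested. Neither says much about whether a 60-mer will detect the spliced transcript. Failures caused by misassembly or duplicated genes would matter, but you remove chimeras and probable paralogues and screen against the genome. Equal priority is therefore reasonable.

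Including contigs with mapped markers raises the possibility that allelic mismatches will imitate expression differences. Long probes generally tolerate a single mismatch, three probes per contig help expose an aberrant one, and randomizing juveniles spreads genotypes across temperatures. Strand orientation matters for expression probes, but these contigs are annotated, so their coding direction should be available during ordinary probe design.

Coverage is limited to the existing EST collection, which may omit some liver transcripts induced only by heat. That would cost you some discoveries without invalidating the ones you make, and a screen does not need to be exhaustive. Similarly, sampling at three weeks will capture sustained responses, including those arising through altered growth and metabolism, which are legitimate effects of warming.

Shared tank conditions could exaggerate significance, but analysing tank means gives you six properly independent units per temperature. A single dye avoids dye bias between treatments, and balancing slides keeps slide effects separate from temperature. Negative controls and spike-ins will reveal background and technical distortion, while RT-qPCR in further fish tests the leading hits independently of the array probes.

I would order the array and proceed as planned. I am fairly confident that it is fit for this screen, with the remaining risk lying mainly in missed weak or unrepresented responses and little risk of systematically false hits.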